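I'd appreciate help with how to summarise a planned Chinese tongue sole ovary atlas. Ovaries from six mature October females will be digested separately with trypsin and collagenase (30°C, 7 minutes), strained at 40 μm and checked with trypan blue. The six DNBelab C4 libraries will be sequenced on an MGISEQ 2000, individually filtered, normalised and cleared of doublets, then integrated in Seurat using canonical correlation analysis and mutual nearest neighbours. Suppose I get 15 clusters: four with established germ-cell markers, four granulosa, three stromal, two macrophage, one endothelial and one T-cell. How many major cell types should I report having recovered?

Seurat groups cells by similarity of expression, and the number of clusters depends partly on the resolution you choose. One cell type often spans several clusters because its cells differ in maturation, cell cycle or activity. Major types are assigned afterwards, by grouping clusters that share established lineage markers.

With six separately prepared libraries, some technical variation could survive integration and give a cluster dominated by one fish. To change your count, though, it would have to create a convincing identity for a whole lineage. Differences in depth, digestion stress or ambient RNA can split granulosa cells into neighbouring clusters, but they are very unlikely to give a distinct group a coherent endothelial or T-cell programme. Your samples also share a season, maturity stage, protocol and platform, and are individually filtered and cleared of doublets before integration. If a residual batch effect did split a lineage, those clusters would be merged again when you group by markers, leaving the total unchanged.

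Report six major cell types: germ cells, granulosa cells, stromal cells, macrophages, endothelial cells and T cells. That is one germline and five somatic types.

A suitable summary would be: "Integration of ovarian single-cell transcriptomes from six mature females resolved 15 clusters, assigned by established markers to six major cell types: germ cells (four clusters), granulosa cells (four), stromal cells (three), macrophages (two), endothelial cells (one) and T cells (one)." A UMAP coloured by the six types, alongside a marker dot plot for all 15 clusters, will show readers how you grouped them.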